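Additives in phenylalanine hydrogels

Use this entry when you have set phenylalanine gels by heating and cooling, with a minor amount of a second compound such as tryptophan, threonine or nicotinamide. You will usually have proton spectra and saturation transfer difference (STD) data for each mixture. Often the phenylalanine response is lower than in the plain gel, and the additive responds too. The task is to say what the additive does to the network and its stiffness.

Locate both components before interpreting STD. Protein-style displacement assumes a fixed number of sites, but fibres can incorporate even bulky, visibly exchanging additives. Gelator STD can fall in stiffer, unchanged and softer gels, because either slower release or a larger free pool lowers it.

1. Make a control with the same phenylalanine concentration. Replacing gelator with additive would also dilute it.

2. Wait for steady intensities, then acquire fully relaxed proton spectra with a coaxial standard. Calculate solid fraction = 1 − visible/total concentration. This works because rigid material gives no solution signal.

3. Record carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra to detect rigid additive. Keep the gel wet, or solutes will precipitate. Broad peaks suggest disordered incorporation. Sharp peaks matching pure additive, plus extra powder diffraction reflections, indicate separate crystals.

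4. Saturate only the network, for example at 0 ppm against a 40 ppm reference, for 0.25–6 seconds. Calculate STD = (I₀ − Isat)/I₀ and fit STD(t) = STDmax[1 − exp(−kt)]. Compare STDmax × k, since initial slopes limit relaxation and rebinding bias.

5. Read the results together, as none is sufficient alone. Additive STD with broad CP/MAS peaks supports incorporation, and stiffening is plausible if more phenylalanine is also solid. Weak STD without those peaks suggests surface contact, which may leave stiffness unchanged. Absence of both suggests dissolved additive. If dissolved phenylalanine rises, expect softening and follow gelation kinetics for hindered nucleation or growth.

6. Check proton T₁ values while warming. An incorporated, exchanging additive tracks the gelator, with similar values across its protons that diverge on melting. A free additive behaves as in solution throughout.

7. Measure the storage modulus, regarding changes near 10% in modulus or STD as possible noise. These rules have a narrow evidence base, aromatic additives need not stiffen gels, and STD misses molecules that exchange too slowly.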